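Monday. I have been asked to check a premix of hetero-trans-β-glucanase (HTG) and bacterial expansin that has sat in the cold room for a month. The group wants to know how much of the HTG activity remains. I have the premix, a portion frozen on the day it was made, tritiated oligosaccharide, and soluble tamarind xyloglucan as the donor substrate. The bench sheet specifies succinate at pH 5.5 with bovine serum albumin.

The usual approach is to assay at HTG's optimum, pH 5.5, and its flaw appears when one wants to see expansin stimulating HTG on insoluble cellulose. That effect almost disappears at 5.5, so sound expansin can seem inactive. For such a job I would compare reactions with and without expansin across several pH values, expecting 4.5 to serve best.

My donor, though, is soluble xyloglucan. Expansin does not stimulate HTG on that substrate, so there is no boost for the pH to conceal. I am measuring HTG itself, and the bench sheet is right as written.

1. I will thaw the reference on ice and make matching dilutions of it and the cold-room premix.
2. I will set up triplicates with identical amounts of xyloglucan and 1 kBq of labelled oligosaccharide, in 0.15 M succinate at pH 5.5 with 0.33 mg/ml albumin. Inactivated premix will provide my blanks.
3. I will incubate sealed tubes at 22°C and stop sets at several times with formic acid. I need the early, linear part of the reaction, because two samples nearing a plateau could look equal despite different activities.
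4. I will dry each reaction onto filter paper and wash it in running water overnight. The labelled polymer stays on the paper while unused oligosaccharide rinses away. I will skip the strong alkali used for cellulose products, since it would strip off my xyloglucan.
5. I will dry and scintillation-count the papers, subtract the blanks and fit counts against time. Halving the enzyme should halve the slope.
6. I will calculate the percentage remaining as 100 × cold-room slope/reference slope at the same dilution, and give the spread of the replicates.

My report will state HTG activity relative to the frozen portion, and will note that this measurement says nothing about the condition of the expansin.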